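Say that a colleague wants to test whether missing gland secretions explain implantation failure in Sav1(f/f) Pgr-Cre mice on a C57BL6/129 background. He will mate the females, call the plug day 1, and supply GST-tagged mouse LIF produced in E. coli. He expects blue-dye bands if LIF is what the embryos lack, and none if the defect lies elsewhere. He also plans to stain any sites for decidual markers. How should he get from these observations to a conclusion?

Give the LIF on day 5. This follows from what must happen for a band to appear.

1. A blue band marks a local rise in vascular permeability where an embryo attaches. It requires a blastocyst, a uterus ready to receive it, and the signal to attach. An empty horn could reflect the absence of any one of these.

2. Injected LIF supplies a signal, so it is a fair test only when the uterus is ready. On day 4, these mutants respond weakly to progesterone and are not yet receptive. The usual day 4 injection therefore fails, and he would wrongly infer that LIF cannot help.

3. The uterus approaches receptivity about a day late, when its low IHH and high Ltf normalize. LIF given then restores attachment. He should inject 50 µg intraperitoneally at 09:00 on day 5.

4. Later attachment requires a later readout. On day 6, he should give 100 µL of 1% Chicago Blue in saline intravenously and count bands. Flushing horns without bands shows whether unattached blastocysts are present.

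5. Some mutants implant unaided, so the treated count includes sites that would have formed anyway. He needs mutants given vehicle on the same schedule. The effect of LIF is the mean number of sites per treated mutant minus the mean per vehicle-treated mutant.

6. Decidual development follows attachment, so tissue from the same calendar day would be at different stages in the two genotypes. He should compare day 7 mutants with day 6 controls.

7. A band does not measure decidual quality. After day 5 LIF, counts can be normal while Bmp2 and Wnt4 are reduced and vessels enter the normally avascular primary decidual zone. These need their own scores.

He should read an excess of sites over vehicle as showing that LIF restores attachment in this late-receptive uterus, and report decidualization as a separate result.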